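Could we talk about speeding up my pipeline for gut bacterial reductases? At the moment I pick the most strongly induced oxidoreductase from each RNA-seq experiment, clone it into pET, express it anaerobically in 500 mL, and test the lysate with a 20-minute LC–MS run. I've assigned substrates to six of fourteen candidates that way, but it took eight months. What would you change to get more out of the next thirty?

I'd run all thirty as one batch at small scale, with a plate assay ahead of the LC-MS. Six of fourteen is a good hit rate, so the main gain is in removing the serial work.

Spend a few days on selection first. Keep induction as your lead, but favour genes induced specifically by one substrate, with a plausible transporter or regulator nearby, and whose presence tracks with activity across strains. Flag partner subunits, export signals and cofactors. Send molybdenum enzymes and multisubunit complexes to a closer host or a native knockout, because they often fail in E. coli. For Eggerthella catechol dehydroxylases, use Gordonibacter urolithinfaciens and transfer the enzyme's whole co-induced cluster with its regulators, since even genes that look irrelevant can be essential. In tandem arrays, include the shared accessory genes at one end, which may not be induced.

Order the rest already cloned, and grow 2 to 4 mL cultures anaerobically in 24-well blocks. Try 0.1 mM IPTG overnight at 18 and 25°C, adding riboflavin for flavoproteins, and iron and cysteine with an iscR deletion host for iron-sulfur enzymes. Lyse chemically in the chamber and check soluble expression. Pilot this with your six solved enzymes, which tells you whether the smaller scale loses real hits.

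Screen in 96-well plates by following substrate-dependent oxidation of reduced methyl viologen near 600 nm, starting with 0.5 mM substrate. Include empty vector and no-substrate wells, and avoid excess dithionite, which masks the signal. Use NADH or NADPH at 340 nm where the domains suggest it. Test every enzyme against your whole panel, since the inducer isn't always the substrate.

Confirm hits with a 3 to 5 minute targeted LC-MS method on a short column, keeping the long run for isomers. If lysate background swamps the plate assay, use nickel beads for a quick cleanup, or go straight to LC-MS with pools of five to ten substrates whose substrate and product masses don't overlap.

Finally, put your eight unsolved candidates through the same screen and set a stopping rule. Insoluble proteins get one rescue attempt with a homologue or another host, soluble but inactive ones get one with partners or another electron donor, and only confirmed hits earn 500 mL.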